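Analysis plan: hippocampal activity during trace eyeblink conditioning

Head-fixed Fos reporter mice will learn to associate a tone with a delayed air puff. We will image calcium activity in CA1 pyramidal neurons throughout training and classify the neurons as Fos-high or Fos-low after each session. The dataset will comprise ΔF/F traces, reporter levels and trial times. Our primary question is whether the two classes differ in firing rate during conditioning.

Each recorded signal reflects a neuron's spiking scaled by its fluorescence response per spike. Ex vivo, that response is weaker in Fos-induced CA1 pyramidal neurons, while kinetics and intrinsic electrophysiology remain similar. We therefore expect uniform inference settings to underestimate Fos-high firing. As this expectation has only limited slice support, we will test it.

Using the study's indicator and expression method, we will image neighbouring neurons of both classes while evoking defined spike counts, bursts included, in current clamp. The factor g will be the high-to-low ratio of integrated ΔF/F per spike.

If responses are approximately linear, the primary outcome will be the high-to-low ratio of integrated ΔF/F per second divided by g, with uncertainty propagated across animals. Should g depend on spike count, we will report a range. We will also assess each class's spike recovery at in vivo noise levels and tabulate transient rate, amplitude, duration and integral.

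If calibration is unavailable, equal signals will be interpreted as suggesting higher or differently patterned Fos-high firing. A Fos-high excess will be considered probably understated, and a deficit inconclusive.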